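An enzymologist watching a polymerase slowly extend a mismatch would assume that the nucleotide concentration giving half the maximal rate measures affinity. Yet it can make binding look much too weak, possibly because a second nucleotide speeds the reaction. The fitted curve has no term for that, so its midpoint would shift instead.

Leave a process out, and another quantity has to answer for it.

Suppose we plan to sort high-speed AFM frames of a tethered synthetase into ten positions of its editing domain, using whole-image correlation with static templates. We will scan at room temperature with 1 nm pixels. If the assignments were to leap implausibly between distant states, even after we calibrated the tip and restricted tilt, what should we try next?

Ask what our model has no term for. It cannot represent movement during a measurement, so that too must surface elsewhere. Motion between scan lines is our counterpart of the proposed second nucleotide, and the assigned state is our midpoint. A wrong conformation wins by fitting a distorted outline, and the enzyme looks more flexible than it is.

So put the motion in. Render thousands of molecular dynamics snapshots line by line, with Gaussian pose jitter starting at 0.9 nm laterally, 2.5° in tilt and 5° in-plane. Train a classifier and denoiser on at least a million distorted images with clean partners. Test on held-out trajectories and merge confused states. Then classify each real frame before fitting its orientation.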